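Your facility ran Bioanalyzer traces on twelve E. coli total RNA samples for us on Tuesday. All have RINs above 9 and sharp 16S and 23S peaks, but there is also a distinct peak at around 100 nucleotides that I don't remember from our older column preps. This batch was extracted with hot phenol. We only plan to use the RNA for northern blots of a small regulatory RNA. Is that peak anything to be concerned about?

No, that peak is expected in a hot phenol prep. It is almost certainly tRNA (about 75 to 95 nucleotides) together with 5S rRNA (120 nucleotides), which often merge on the Bioanalyzer. Standard silica columns lose much of the RNA below about 200 nucleotides, which is why you didn't notice it before. Degradation would instead give a raised baseline and eroded rRNA peaks, and your sharp peaks and RINs above 9 show intact RNA.

This batch is actually better suited to your northerns, because the extraction that kept the tRNA will also have kept your small regulatory RNA. You can go ahead without further cleanup, and a standard column could lose the very RNA you want.

A good starting point is 5 to 10 µg per lane on a 6 to 8% polyacrylamide gel with 7 M urea, transferred to positively charged nylon and reprobed for 5S as a loading control. Avoid comparing band intensities directly with the older column preps, since small RNA recovery differs between the methods.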